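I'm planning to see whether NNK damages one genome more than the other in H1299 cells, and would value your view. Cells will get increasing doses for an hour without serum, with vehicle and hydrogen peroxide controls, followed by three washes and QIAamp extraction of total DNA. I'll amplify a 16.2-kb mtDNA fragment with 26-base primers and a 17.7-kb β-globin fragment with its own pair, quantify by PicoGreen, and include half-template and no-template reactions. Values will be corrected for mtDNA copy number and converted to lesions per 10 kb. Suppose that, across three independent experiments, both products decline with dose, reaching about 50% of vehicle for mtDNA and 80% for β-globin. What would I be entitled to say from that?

I'll start by converting the signals, assuming randomly distributed lesions. For mtDNA, −ln(0.5) over 16.2 kb gives 0.43 lesions per 10 kb. For β-globin, −ln(0.8) over 17.7 kb gives 0.13. Length cannot explain that gap, and mtDNA depletion is covered by the copy-number correction.

I wonder first about extraction. Silica columns shear DNA, and warm lysis can turn labile adducts into abasic sites. However, background breakage divides out against vehicle, and converted adducts still reflect treatment. Topology could also matter, because supercoiled mtDNA amplifies less readily, but damage relaxes it, which would tend to understate the mitochondrial effect.

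Could the solvent, serum withdrawal or residual NNK be responsible? The vehicle shares the first two, and three washes plus purification should leave far too little NNK to inhibit a polymerase. To create the gap, any of these would need to be both dose-dependent and selective, which I find unlikely.

PicoGreen also counts template and primer dimers, so a large background could flatten the β-globin decline. It would need to be about 60% of the vehicle signal to disguise a true halving as 80%, which the blanks and a single-band gel check would readily expose.

Provided the half-template reactions give about half the signal, I'd say NNK exposure causes dose-dependent, polymerase-blocking damage in both targets, with roughly three times as many induced lesions per unit length in mtDNA as in the nuclear β-globin region after one hour. I wouldn't claim to know the lesion chemistry, whether NNK was metabolically activated, or whether formation or repair explains the difference.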